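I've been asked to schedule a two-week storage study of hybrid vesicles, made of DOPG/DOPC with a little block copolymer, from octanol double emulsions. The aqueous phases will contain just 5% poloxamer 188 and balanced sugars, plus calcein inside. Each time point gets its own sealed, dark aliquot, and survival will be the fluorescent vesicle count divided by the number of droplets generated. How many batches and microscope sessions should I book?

Cumulative bleaching won't matter, since no aliquot is imaged twice.

What bothers me is that my denominator is counted before a delicate transformation, carried out at a surfactant level meant for another medium. As oil retracts and leaves a very thin wall, lots of surfactant can cause the wall to fail, perhaps because some regions pull harder than others.

We have no glycerol, and without it, 5% poloxamer can destroy plain lipid vesicles during dewetting. Some labs lose nearly everything and others have no trouble, for reasons still untested. I can only suspect the same of hybrids. If it happens, I'd be charging losses from the first minute to poor shelf life, and extra batches would just repeat the error.

So the first booking is a pilot, imaged straight after production with a membrane label. Plenty of dye-filled vesicles would clear the recipe. Detached oil alone wouldn't, since rupture leaves that too. If vesicles are scarce and the background is bright, I'll try 0.1% w/v poloxamer outside and 0.02% inside. Should that leave caps attached, I'll try confined flow near 1 mm/s for about 30 seconds, then more lipid or negative charge. Those fixes come from one lipid-only setup, so I'll allow a week for adjustment.

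Once the vesicles hold dye, I'll book three independent batches for days 0, 1, 3, 7 and 14, and divide each count by that batch's intact count on day 0.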